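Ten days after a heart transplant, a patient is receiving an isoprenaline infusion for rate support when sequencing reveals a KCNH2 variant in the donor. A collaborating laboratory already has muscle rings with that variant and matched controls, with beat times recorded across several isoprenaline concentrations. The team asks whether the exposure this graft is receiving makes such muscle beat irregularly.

Bath recordings capture a drug acting directly on muscle. They can miss a trigger when KCNH2-variant sympathetic neurons supply the heart and are themselves hyperactive. Transplantation cuts that supply, however, and it does not regrow in ten days. The graft's stimulus is circulating isoprenaline, so the existing recordings model the right input.

Subtract successive beat times to obtain intervals, and calculate their standard deviation at each steady concentration. Subtract each ring's baseline value, compare genotypes, and inspect for extra beats. Report this as a tissue drug response, which alone cannot establish clinical safety.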